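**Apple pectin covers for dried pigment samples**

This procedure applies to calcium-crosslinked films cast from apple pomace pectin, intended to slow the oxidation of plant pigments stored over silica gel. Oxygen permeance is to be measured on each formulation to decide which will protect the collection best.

1. **Try calcium propionate at the molar dose you would use for chloride.** In one citrus pectin, this reduces dry oxygen passage, a benefit that defaulting to chloride forfeits.
2. **Cast at least four independent films with each salt.** Apple pectin may behave differently, and even existing results vary by laboratory.
3. **Compare permeance × thickness at storage humidity.** This corrects for unequal thickness.
4. **Adopt propionate if it is lower by more than replicate variation.** If not, exclude damage, leaks and the measurement limit, which can hide a difference, and then use chloride.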